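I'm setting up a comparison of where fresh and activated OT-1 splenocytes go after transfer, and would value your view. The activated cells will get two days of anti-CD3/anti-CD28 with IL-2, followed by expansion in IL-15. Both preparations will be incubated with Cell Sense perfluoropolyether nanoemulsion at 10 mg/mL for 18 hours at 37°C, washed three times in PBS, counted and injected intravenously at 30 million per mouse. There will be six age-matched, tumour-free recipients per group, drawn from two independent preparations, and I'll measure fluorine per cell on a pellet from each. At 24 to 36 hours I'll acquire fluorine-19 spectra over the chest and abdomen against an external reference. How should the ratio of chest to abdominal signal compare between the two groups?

Injected cells first encounter the lung capillaries. Activated T cells are larger and more adhesive, so they linger there, whereas small resting lymphocytes pass more readily to the spleen and liver. Much of this trapping resolves by 24 to 36 hours.

Fluorine persists after cell death, so toxic loading could turn the measurement into a map of debris clearance. However, perfluoropolyether is chemically inert, and this exposure is within ordinary labelling practice. Some fresh cells will die simply from overnight culture, but debris would dominate only with heavy losses, which viability staining at the planned count would reveal.

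Fresh splenocytes also include B cells and phagocytes, with the latter taking up a disproportionate share of label. Their signal therefore describes the labelled mixture and cannot be assigned specifically to naive T cells. That mixture should still end up mainly in the abdomen, leaving the expected direction intact. Differences in average fluorine per cell cancel within each mouse's ratio, provided both regions are detectable.

The chest-to-abdomen ratio should be higher with activated cells, probably modestly at this interval, with abdominal signal predominating in both groups. Consistent coil placement that keeps the liver out of the chest measurement will help resolve the difference.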